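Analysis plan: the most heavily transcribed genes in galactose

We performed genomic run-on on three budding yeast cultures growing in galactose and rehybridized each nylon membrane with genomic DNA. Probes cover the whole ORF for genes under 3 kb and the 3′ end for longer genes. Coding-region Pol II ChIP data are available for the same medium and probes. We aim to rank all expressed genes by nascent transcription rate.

Even after genomic DNA normalization, run-on signal declines with ORF length more steeply than ChIP, inflating short genes' ranks. Removing only the 3 kb step would leave this gradual artifact.

We will convert log2 normalized run-on and log2 ChIP to z-scores over shared genes. Within each probe class, we will fit each assay against length by lowess (20% span) and define bias as the run-on curve minus the ChIP curve. Unless the curves already agree, we will rank by (run-on z − bias) × SD + mean, using the original log2 run-on standard deviation and mean.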